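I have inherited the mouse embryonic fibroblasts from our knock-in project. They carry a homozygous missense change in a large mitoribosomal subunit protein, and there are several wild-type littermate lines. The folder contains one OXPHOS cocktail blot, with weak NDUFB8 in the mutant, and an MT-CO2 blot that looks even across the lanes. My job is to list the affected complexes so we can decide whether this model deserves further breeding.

Can I clear complex IV from that even band? Mitoribosomes make MT-CO2, so it feels like the right reporter. Yet in human fibroblasts with a severe mitoribosomal defect, it can persist while other complex IV subunits and activity drop. Perhaps residual translation maintains a long-lived protein, though that is untested. The human evidence is sparse and may not carry over to mice, so I need to check directly.

My priorities are respiratory chain enzyme activities and a blot for nuclear-encoded COX4. COX4 is about 17 kDa and would crowd NDUFB8, so it gets its own membrane. It cannot be my loading control, so I will stain total protein.

If we can afford whole-cell proteomics, I will plot log2(mutant/wild-type mean) for each subunit, sorted by complex and by large and small ribosomal subunit. I am looking for whole groups moving, including a slight complex III drop. Complex II should hold, and both ribosomal subunits could fall.

I will fix my criteria now. Activity below our wild-type reference range means complex IV is deficient. Either marker, or the subunit group, reproducibly below the control range means reduced abundance. "Unaffected" requires normal activity and several normal subunits. Today's entry is "undetermined."

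To tie any deficit to the allele, I will transduce both genotypes with wild-type cDNA or empty vector and calculate mutant/wild-type ratios within each vector. Only the cDNA should help. I will include uncoupled respiration, since basal rates could understate a partial rescue. Any claim about translation will need pulse labeling.

For the breeding decision, preserved MT-CO2 gives me no reason to call the allele mild. I will also request heart and skeletal muscle, where defects may be stronger, and probe both markers there because COX4 is not necessarily the more sensitive one.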